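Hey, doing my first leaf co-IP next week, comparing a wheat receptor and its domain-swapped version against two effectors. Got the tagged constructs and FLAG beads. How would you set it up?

I'd agroinfiltrate four- to five-week-old Nicotiana benthamiana, using the receptors as bait, assuming they carry FLAG. Test both against each effector, plus each effector with an unrelated FLAG protein. If you swapped an NLR's integrated domain, clone a domain-deleted control now to run alongside, since the original effector may still associate elsewhere on the receptor without activating it. Use OD600 0.3 per strain and p19 at 0.1. Harvest at 48 hours, or before collapse if cell death develops.

Grind 1 g frozen leaf into 2 ml cold buffer: 25 mM Tris pH 7.5, 150 mM NaCl, 1 mM EDTA, 10% glycerol, 0.2% NP-40, 2% PVPP, protease inhibitors and 1 mM DTT (high DTT damages the antibody).

Clear, save input, and rotate with 20 µl beads for an hour at 4 °C. Wash four times without PVPP, elute with 150 µg/ml 3xFLAG peptide, and blot for both tags.

Pilot expression and cell death timing this week if possible. Judge any specificity switch by effector-dependent cell death, coexpressing any required helper.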